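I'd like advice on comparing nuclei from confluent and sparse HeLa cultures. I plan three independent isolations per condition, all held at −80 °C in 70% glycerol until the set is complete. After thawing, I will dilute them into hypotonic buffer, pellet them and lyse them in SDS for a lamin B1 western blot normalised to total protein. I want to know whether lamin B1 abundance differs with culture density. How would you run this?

Your nuclei will be dissolved before anything is measured, so the ordinary blot workflow is right. Glycerol-frozen HeLa nuclei are about a quarter narrower and a third shorter than fresh ones when examined on glass soon after dilution. That matters when someone uses fresh dimensions to size a device or calculate a modulus. Your result is a band intensity divided by a protein signal, and neither width nor height appears in it.

1. Thaw all six samples on ice and dilute them equally in cold buffer with protease inhibitors, thinning the glycerol enough for the nuclei to pellet readily.
2. Spin them together and remove the supernatants carefully.
3. Lyse the pellets in SDS buffer and sonicate until they are no longer viscous. Keep the whole lysate, so that you do not discard lamins with insoluble material.
4. Measure protein with a detergent-compatible assay, then add reducing sample buffer and heat.
5. Run a dilution series of pooled lysate to find a load at which both the lamin B1 and total protein signals respond linearly.
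6. Load that amount of each sample on one gel, alternating confluent and sparse lanes.
7. Transfer, stain the membrane for total protein and image it. Then block, probe for lamin B1 and capture an unsaturated exposure.
8. Subtract background and divide each band by the total protein signal in its lane.
9. Compare the conditions with each isolation counted as one replicate, and report the fold change with its confidence interval.

Go ahead with the frozen stocks as planned, and read the result as lamin B1 per unit of nuclear protein.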